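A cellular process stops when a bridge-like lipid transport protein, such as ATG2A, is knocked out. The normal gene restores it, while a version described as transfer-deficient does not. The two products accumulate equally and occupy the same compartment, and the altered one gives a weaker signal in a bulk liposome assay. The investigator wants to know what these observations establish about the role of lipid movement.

These data arise from a chain of events: the protein reaches one membrane, tethers a second, and passes lipid between them. Roughly,

bulk transfer = number of bridges × transfer per bridge.

Expression and localisation report only on arrival, so they fix neither factor. Losing either factor can lower the bulk signal and prevent rescue. Blaming transfer alone thus assumes intact tethering, and the procedure follows from testing that assumption.

First, seek tethering measurements for the exact mutant under relevant conditions. Defects have been reported for several ATG2A transfer mutants, but only in a brief, unquantified in vitro observation. Their size, generality and cellular importance are unknown, and they do not make transfer dispensable.

Second, if measurements are missing, assess bridge formation through capture of fluorescent liposomes by bead-bound membranes. Weak and strong tethers can look alike at saturation, so titrate both purified proteins. Native vesicles can stick to liposomes unaided, so also omit protein.

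Third, measure transfer with lipids, vesicle sizes and partners held equal, because WIPI4 and membrane-anchored LC3B stimulate both ATG2A activities. In donors carrying 2% each of NBD- and rhodamine-labelled lipid, NBD brightens as the dyes disperse. Dividing by NBD fluorescence after detergent solubilisation gives a common scale.

Fourth, beads brighten simply by binding more donors, so take a ratio:

R = (dequenching dye signal − bleed-through) / quencher-channel signal.

Divide this by R without protein. A result exceeding one indicates dequenching beyond attachment. Lipid retained after washing counts as transferred only if the tether washes off and dequenching confirms it.

Finally, return to the product. If tethering survives while transfer and rescue fail, a transfer requirement is supported. If tethering is reduced or unknown, no amount of replication separates the factors. Conclude that the residues matter beyond targeting, possibly through transfer, with impaired tethering not excluded. Claiming only that the protein is required needs no such qualification.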